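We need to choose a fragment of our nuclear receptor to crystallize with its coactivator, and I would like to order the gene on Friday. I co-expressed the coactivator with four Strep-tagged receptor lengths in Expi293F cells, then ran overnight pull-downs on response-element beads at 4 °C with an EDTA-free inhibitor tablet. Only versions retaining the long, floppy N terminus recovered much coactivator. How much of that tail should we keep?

Repeat the pull-downs with fresh 20 µg/mL MG-132 plus the tablet in every lysate and binding buffer before ordering anything. Tablets inhibit proteasomes poorly, so your shorter receptors may have disappeared overnight, making a dispensable tail look essential. This is only a possibility until you blot total reactions, including beads, from both ends of the incubation, with a DMSO control. If bands still fade, bind for less time. Keep a response-element spacing that supports coactivator binding, and correct for each lysate's coactivator input. Choose your boundaries from constructs that survive and are recovered comparably.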